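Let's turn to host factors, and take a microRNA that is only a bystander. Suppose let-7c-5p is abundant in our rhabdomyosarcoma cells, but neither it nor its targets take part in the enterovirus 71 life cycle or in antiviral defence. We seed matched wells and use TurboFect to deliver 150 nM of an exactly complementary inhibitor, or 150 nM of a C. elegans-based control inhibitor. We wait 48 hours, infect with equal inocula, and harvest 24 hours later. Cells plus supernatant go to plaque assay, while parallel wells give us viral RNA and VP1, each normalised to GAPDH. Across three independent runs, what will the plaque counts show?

We would expect equal counts, because blocking a bystander removes nothing that the virus needs or has to overcome. Could the inhibitor lower the yield anyway, by leaving fewer healthy cells? It would have to harm them substantially more than the control does. Both groups receive the same reagent and oligonucleotide dose, so they share the general stress of transfection. Moreover, let-7 mainly restrains growth, giving us little reason to expect its inhibition to kill cells over three days. Our first expectation therefore holds. Plaque counts will be about the same in both groups, within ordinary scatter across the three runs, and normalised viral RNA and VP1 will agree.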